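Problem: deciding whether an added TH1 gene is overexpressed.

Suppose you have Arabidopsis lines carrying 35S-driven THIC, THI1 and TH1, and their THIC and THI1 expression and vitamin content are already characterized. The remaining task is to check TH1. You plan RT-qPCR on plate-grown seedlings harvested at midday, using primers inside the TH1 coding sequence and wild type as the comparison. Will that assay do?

The usual approach is to compare total transcript with wild type, and its weakness is that it counts native and transgene messages together. That matters for THIC and THI1 when both are driven by 35S in Arabidopsis seedlings. Their totals can look ordinary even with active transgenes and over ten times the normal free thiamin, an effect that probably reflects a compensating drop in native expression. Checking those two genes calls for transgene-specific primers as well as totals, with individual vitamer measurements to establish yield.

The transcript in question here is TH1. Its total does reveal overexpression, even in three-gene lines whose THIC and THI1 totals stay flat, so the planned assay is suitable.

Include controls without reverse transcriptase to detect genomic DNA, and run biological replicates of each line. Normalize TH1 to stable reference genes and express the result relative to wild type from the same harvest.

Use the existing primers, and score a line as a TH1 overexpressor when its total is reproducibly above wild type.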